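Dear colleague,

Seeing women slim down photographs of men's faces to make them most attractive, you might conclude that they prefer leaner men. The preference even survives a change of raters. Yet it disappears with 3D faces shown from two angles, and nobody knows why. A finding can repeat faithfully because every repetition presents the question in the same way.

That brings me to your proposal.

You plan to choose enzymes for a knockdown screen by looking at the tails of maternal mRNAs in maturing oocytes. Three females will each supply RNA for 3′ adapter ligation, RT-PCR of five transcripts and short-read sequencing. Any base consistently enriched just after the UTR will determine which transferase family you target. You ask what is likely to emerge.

You vary the source of the material while keeping one way of observing it. Whatever that way contributes will recur in every replicate and look like reproducible biology. Your females are the groups of raters, and your amplicon protocol is the photograph.

You may well see uridine roughly matching adenosine at the first position in all three animals. Ligation-PCR can give that picture when other methods show little or no enrichment, although the evidence covers few transcripts and the explanation is unknown. You could spend months on uridylyltransferases without good reason.

Before ordering reagents, please confirm both the amount and the position of uridine in libraries made another way, because reworking the amplicon reads cannot clear the method. Save RNA from the same oocytes for ribodepleted RNA-seq, and aim for several dozen reads across each UTR–tail junction. Sanger clones won't suffice, since they share the ligation and PCR. If the enrichment holds, look for uridine followed by adenosine within individual reads, and then choose your enzymes.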